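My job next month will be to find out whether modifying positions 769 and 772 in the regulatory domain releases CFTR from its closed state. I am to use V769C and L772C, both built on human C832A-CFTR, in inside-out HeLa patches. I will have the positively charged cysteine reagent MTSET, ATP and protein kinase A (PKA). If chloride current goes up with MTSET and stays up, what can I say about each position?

A trace like that comes from reagent washing over the whole cytoplasmic face of the patch, so it reflects everything MTSET does there. In HeLa patches, C832A-CFTR with no added cysteine already responds with two to three times its starting current, before or after PKA, and the rise before PKA outlasts washout. The remaining native cysteines are the likely targets, though another protein in the patch could be responsible. Persistence alone therefore tells me little about 769 or 772.

Different labs get different answers here, so I won't borrow that number. My first few patches will contain the parent and receive either 50 µM MTSET or vehicle, some ahead of PKA and some following it, with a wash afterwards and 1 mM ATP throughout. If MTSET and vehicle look the same, even a doubling in a mutant will interest me. Otherwise, the parent's response sets the bar.

All three constructs then get one protocol.

1. I'll record in 1 mM ATP without PKA for four minutes and call that current A.
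2. I'll add MTSET, beginning at 50 µM, and wait until the current stops changing.
3. I'll wash with ATP solution and call the remaining current B.
4. I'll add 75 nM PKA and call the plateau C.
5. I'll take leak off all three values, then report B/A and B/C. Since A will be tiny, uncorrected leak could swamp it.

I must keep that order. Nearby Q767C and T774C jump some ten- to twentyfold in this background before PKA, but resemble the parent if MTSET comes afterwards.

I will call either position responsive only if it clearly departs from my parent recordings. For any that does, I'll make alanine or lysine substitutions there, and separately next door, to test the region without reagent.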